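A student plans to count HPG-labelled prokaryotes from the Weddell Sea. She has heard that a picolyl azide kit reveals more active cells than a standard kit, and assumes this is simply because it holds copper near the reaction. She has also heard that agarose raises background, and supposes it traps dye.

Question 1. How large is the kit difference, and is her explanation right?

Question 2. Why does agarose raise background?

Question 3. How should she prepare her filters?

Answer 1. Standard azide detects roughly half as many active cells in Southern Ocean samples. Copper chelation is the likely cause, but the picolyl kit's protectant or other components could contribute.

Answer 2. The reason is unknown, so dye trapping is a guess. Embedding before clicking does double background in aged seawater on white polycarbonate.

Answer 3. She should adopt the whole picolyl formulation, protectant included, and click her filters unembedded. Because glass cuts background about threefold in aged seawater, she should then transfer the cells to slides coated with 3% gelatine for counting.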